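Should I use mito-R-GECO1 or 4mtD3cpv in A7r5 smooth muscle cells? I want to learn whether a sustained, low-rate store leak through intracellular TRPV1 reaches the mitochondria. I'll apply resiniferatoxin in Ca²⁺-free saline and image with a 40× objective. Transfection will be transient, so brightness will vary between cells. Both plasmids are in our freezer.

Decide by the size of the change you expect. A low-rate input that is continually being cleared shifts a concentration only slightly. A binding sensor reveals that shift best when its response is steep near the starting level, and taking a ratio cannot rescue a response that barely occurs.

Your starting level is probably around 0.1 µM, with SERCA clearing much of the leak. Reported Kd values are about 0.14 µM for mito-R-GECO1 and 0.6 µM for 4mtD3cpv, so the latter risks a tidy false negative. In H9c2 cells it follows ATP transients, yet of the two, only mito-R-GECO1 detects the TRPV1 leak. Affinity is the probable explanation, though dynamic range may contribute, and I can't promise the same in A7r5.

Take mito-R-GECO1, and handle uneven expression by calculating (F − F₀)/F₀ for each cell. Confirm release with an ER sensor, raising resiniferatoxin to 10 µM if necessary, which is a dose that works in H9c2. In that line the initial rise gives way to a fall within half an hour, so add the drug during acquisition and record every 5 seconds for several minutes. Run matched vehicle and a matrix pH control, then close each recording with 1 µM ionomycin.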